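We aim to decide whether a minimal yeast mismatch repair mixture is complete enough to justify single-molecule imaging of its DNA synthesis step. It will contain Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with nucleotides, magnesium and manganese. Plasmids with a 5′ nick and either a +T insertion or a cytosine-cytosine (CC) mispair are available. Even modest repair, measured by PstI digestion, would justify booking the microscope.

The decision will rest on CC, which is less readily cleaved while unrepaired. On +T, PstI itself nicks the strand opposite the insertion. A nearby nick in the insertion strand, for which Mlh1-Pms1 is the probable source, can then give modest cleavage with no synthesis to image.

The primary comparison will be between the full mixture and the same mixture minus polymerase. Removing a protein needed for nicking would risk an artificially low baseline.

For each replicate, we will digest 100 ng for one hour at 37 °C using 2 units of PstI and the linearizing enzyme. The outcome is fragment intensity as a percentage of fragment plus full-length linear intensity, presented unadjusted for all reactions.

A second comparison will establish whether the signal requires mispair recognition, since polymerase δ can also recreate the site by strand displacement. It will use Msh2-Msh6(F337A), which has defective mispair binding but still inhibits displacement. A mixture without Msh2-Msh6 loses that inhibition and will not serve for subtraction.

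We will book imaging only if the full CC reaction consistently exceeds both controls.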